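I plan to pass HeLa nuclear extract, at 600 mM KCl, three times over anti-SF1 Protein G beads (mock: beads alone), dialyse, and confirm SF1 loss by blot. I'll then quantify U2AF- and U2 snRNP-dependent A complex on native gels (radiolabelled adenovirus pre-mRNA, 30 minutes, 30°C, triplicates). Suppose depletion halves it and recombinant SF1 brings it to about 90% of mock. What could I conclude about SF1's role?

The main alternative to consider is that the beads remove something besides SF1. It binds U2AF65, and losing U2AF or U2 snRNP would itself reduce A complex, which a beads-only mock would not reveal. However, 600 mM KCl should weaken those associations, and your add-back tests the point directly. If a missing partner caused most of the defect, SF1 alone should not take assembly from 50% to 90% of mock. That recovers about four-fifths of the loss, leaving at most a small gap for co-depletion or imperfectly active recombinant protein. A large excess of SF1 might compensate for a partner's partial loss, but that is an unlikely explanation at near-endogenous amounts. The mock also shares the salt exposure and dialysis, so those are accounted for.

The remaining half of the activity needs more care. It could represent assembly without SF1, or assembly supported by traces below your blot's detection limit. Because SF1 is displaced from the branch point when U2 snRNP binds, a small amount could act repeatedly. This matters for whether SF1 is dispensable, but it cannot explain away the depletion and rescue. Likewise, a single 30-minute reading cannot distinguish slower assembly from a lower final yield.

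You could conclude that SF1 promotes efficient A complex formation on this adenovirus substrate in HeLa extract, and that the defect is mainly due to loss of SF1 itself. It contributes roughly twofold under your conditions, possibly more if residual protein is active. The result would not establish that SF1 is either absolutely required or dispensable, or that other introns depend on it equally. A time course and a blot calibrated against diluted mock extract would refine that picture, but your central conclusion would stand without them.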